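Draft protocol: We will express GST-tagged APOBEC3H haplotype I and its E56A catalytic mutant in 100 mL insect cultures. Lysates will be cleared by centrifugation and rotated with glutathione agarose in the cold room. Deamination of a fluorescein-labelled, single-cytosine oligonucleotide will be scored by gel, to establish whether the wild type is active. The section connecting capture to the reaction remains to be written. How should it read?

Comments: The missing section decides how much handling separates the isolated protein from its test. With an unstable enzyme, each added operation is a chance to destroy the property being measured, and the final readout won't reveal where it went.

Habit would fill your gap with elution. However, this fusion can emerge from that step with no detectable activity despite working on the resin, an effect that remains unexplained. Wild type would then resemble E56A, and you would mistake a failed preparation for an inactive enzyme. A blank eluate cannot support that conclusion, so run the reaction on fresh beads:

1. Wash in cold PBS with 250 mM NaCl, first with 1% Triton X-100 and then without.
2. Without eluting, resuspend to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Dispense 18 µL portions at once through a wide-bore tip, remixing between tubes.
4. Add 2 µL of 1 µM oligonucleotide, and keep the beads suspended at 37°C for two hours.
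5. Pellet the beads, treat the supernatant with uracil DNA glycosylase followed by alkali, and compare wild type with E56A on a denaturing gel.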